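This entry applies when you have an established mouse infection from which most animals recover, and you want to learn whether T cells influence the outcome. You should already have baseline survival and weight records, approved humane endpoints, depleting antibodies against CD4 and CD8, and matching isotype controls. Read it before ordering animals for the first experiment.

1. Randomize mice to four concurrent groups: isotype, anti-CD4, anti-CD8 and both antibodies. Never make the single depletions wait for a positive combined result. The subsets can do harm and hold each other back, so losing both may be better tolerated than losing either. Retain the combined group to expose reversal or compensation.

2. Choose numbers for the single depletions, because small groups will miss moderate effects. Starting from two thirds survival, 80% power with three corrected comparisons takes roughly 25 per group for a decline to 20%, or 70–80 for a decline to 40%.

3. Reserve a few animals to verify depletion in the affected organ and preserved numbers of the untargeted subset. Blood may not reflect tissue.

4. Weigh daily, keep depleting through recovery, and assay tissue virus at around three weeks. Early loads can look normal when later clearance is impaired. Label late values as coming from survivors.

5. Test each depletion against control by log-rank at 0.05/3. Test combined against each single depletion, also with correction, to detect reversal.

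6. Calculate S(both) − S(CD4 depleted) − S(CD8 depleted) + S(control), where S is the proportion surviving. This measures departure from additive effects. Its approximate standard error is the square root of the four S(1−S)/n terms summed.

7. Follow up any survival change. If only weight or clearance changes, investigate disease resolution. Stop only when all three confidence intervals exclude effects of interest.

8. Replicate any single depletion that proves worse than combined depletion. Measure injury alongside virus, since extra injury without extra virus suggests immune damage. Assay early IgG and circulating interferon gamma, which CD4 loss can lower.

Evidence for reversal rests on one immunodeficient model. Elsewhere, combined depletion may be the most lethal treatment or may only impair clearance. Use survival, weights and late virus across all four groups to classify yours.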